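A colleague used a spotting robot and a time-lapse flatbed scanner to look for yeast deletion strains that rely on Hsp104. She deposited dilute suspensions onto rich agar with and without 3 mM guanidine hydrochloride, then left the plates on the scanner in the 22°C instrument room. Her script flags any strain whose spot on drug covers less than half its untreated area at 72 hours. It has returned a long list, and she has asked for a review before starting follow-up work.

This list would label strains as Hsp104-dependent when they may only share the wild type's poor tolerance of guanidine in the cold. Although 3 mM has little effect at 30°C, it can suppress ordinary yeast at 22°C, especially from dilute inocula like the robot's.

She should inspect the wild-type positions first. If they barely grew, reanalysis cannot save the run. The simplest repair is to repeat it at 30°C.

If the scanner must stay cool, she should try 0, 0.5, 1, 2 and 3 mM there, using wild type and representative mutants at the robot's actual dilution. Wild type on the same batch at 30°C checks the agar, and longer imaging separates delay from failure. She should take the highest dose that reliably permits isolated colonies and verify that it cures a prion reporter, since no effective, tolerated dose is established at 22°C.

Each mutant's treated-to-untreated growth ratio should then be compared with wild type's. A hit implicates Hsp104 only if deleting HSP104 in that mutant reproduces the defect without guanidine.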